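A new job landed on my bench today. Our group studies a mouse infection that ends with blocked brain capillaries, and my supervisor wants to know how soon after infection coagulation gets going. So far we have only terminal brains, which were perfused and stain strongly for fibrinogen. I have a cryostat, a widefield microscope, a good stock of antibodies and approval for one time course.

Most people would repeat the terminal protocol on earlier days and pick the first significant rise. But that tells me when clots become firm enough to survive a flush. Their loose, short-lived forerunners would probably leave with the perfusate, making my date too late.

Watching living vessels would be best. Lacking the equipment, I will add unperfused animals at every time point, with no heparin. I will decapitate under deep anaesthesia, promptly remove and halve each brain, and immerse it in cold 4% paraformaldehyde for about 24 hours before cryoprotection.

Retained plasma will stain for fibrinogen, so I should count only discrete aggregates confirmed by fibrin-specific or platelet staining. Blood also clots after death, so my thresholds must come from unperfused, uninfected brains with the same delay to fixation.

Each preparation gets compared with its own controls, mouse by mouse. An early excess confined to unperfused brains would suggest washout, and I would give its date separately from that of stable deposits. This immersion approach is reasoned but unproven, so I will pilot it first.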